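A gel-shift kinase assay is meant to measure how much phosphate an enzyme adds to a protein. Protein made in E. coli may already bear phosphate, probably from the host, which inflates the signal and compresses differences between treatments. The general danger is that source material makes its own unmeasured contribution.

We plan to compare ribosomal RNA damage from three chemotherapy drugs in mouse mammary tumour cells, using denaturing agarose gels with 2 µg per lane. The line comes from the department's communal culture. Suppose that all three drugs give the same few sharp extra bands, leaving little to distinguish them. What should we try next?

Every treatment shares one unexamined source, whose own activities could be read as the work of each drug.

- The communal line matches the bacterially made protein.
- Possible Mycoplasma infection matches the unnoticed phosphate.
- Inferring a shared cleavage pathway matches overcrediting the kinase.

The match has a limit. Starting phosphate can be subtracted, but infected cells may have intact RNA until treated, so subtracting a baseline will not help.

Test these cultures for Mycoplasma by PCR before interpreting the bands. Clean cells under chemotherapy typically give smears, and infection can substitute tidy bands in ovarian cancer cells. In this mouse line that remains a suspicion. If the test is positive, repeat with clean or cured and retested cells, where a switch to smears would implicate infection. Then compare the drugs by total abnormal signal, including smears, relative to 28S plus 18S.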